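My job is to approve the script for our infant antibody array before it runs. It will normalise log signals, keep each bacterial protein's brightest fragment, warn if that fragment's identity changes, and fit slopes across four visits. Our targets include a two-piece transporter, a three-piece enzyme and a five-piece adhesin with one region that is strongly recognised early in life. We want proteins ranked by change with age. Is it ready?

Each slope will rest on an extreme value. An extreme can stay fixed while everything beneath it shifts, simply because the top component has run out of room.

That early adhesin region might already have plateaued, or be saturating, at visit one. If the other four pieces rise without passing it, I'll get a zero slope and rank a changing protein near the bottom. The warning won't fire either, because the winner never changes.

So I need to test whether fragments move together. I'll correlate every pair across visits within each infant, average over pairs and infants, and flag strongly bound proteins that agree no better than background ones. Then I'll inspect their fragment curves and raw intensities. If the adhesin has a flat leader above rising neighbours, I'll average all five log signals, leader included, at every visit before fitting its slope.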